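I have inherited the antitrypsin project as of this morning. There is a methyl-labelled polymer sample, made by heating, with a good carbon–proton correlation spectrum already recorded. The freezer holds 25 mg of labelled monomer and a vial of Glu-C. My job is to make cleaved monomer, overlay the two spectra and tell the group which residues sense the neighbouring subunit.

A quick Glu-C digest would have me reporting a false interface. Cutting at P5–P4 leaves the inserted strand four residues short, displacing methyl peaks near the base of sheet A by as much as 0.3 ppm. I need the P1–P1′ cut, so I will incubate chymotrypsin with monomer at a 1:1.5 molar ratio overnight at 37 °C, add inhibitors and recover the free cleaved protein by anion exchange. Covalent complex will consume much of my stock. I accept that, because what survives will have the complete strand this overlay requires.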